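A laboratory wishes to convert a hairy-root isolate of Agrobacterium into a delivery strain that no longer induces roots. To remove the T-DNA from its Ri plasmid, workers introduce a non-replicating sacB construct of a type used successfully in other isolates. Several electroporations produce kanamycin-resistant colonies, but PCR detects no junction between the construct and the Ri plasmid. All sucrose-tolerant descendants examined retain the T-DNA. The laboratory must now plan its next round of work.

Such results arise when the donor disappears before recombining and background growth is mistaken for integration. Native kanamycin resistance is one source, so markers should be chosen after plating untransformed cells. A suicide vector may cross over readily in one strain and undetectably in another. Without that first crossover, larger screens and stronger counterselection have no deletion to recover.

The remedy is a replicating donor, which should allow many more generations for recombination. Because a free plasmid also confers resistance, two colors are used to distinguish replacement from persistence.

1. Place sacB, a backbone resistance gene and eforRed on a pVS1 vector lacking T-DNA borders, all outside the homology arms.
2. Choose arms of about 1 kb beyond the outermost borders. Between them, insert spectinomycin resistance and sfGFP within one pair of directly repeated FRT sites.
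3. Electroporate, and select at 28°C for three days, initially with 100 µg/mL spectinomycin.
4. Culture about eight transformants separately overnight in antibiotic-free broth. This permits plasmid loss, which can be poor after direct transfer to sucrose.
5. Spread on M9 containing spectinomycin and 10% sucrose, which favors cells that keep the cassette and shed the backbone.
6. Restreak green, non-red colonies on the same medium and wait for color to develop. Survival alone is insufficient, because plasmid-bearing escapes can be common when recombinants are rare.
7. Verify replacement by PCR with primers outside both arms.
8. Supply Flp on an unstable plasmid. Excision abolishes green fluorescence and shortens the amplicon. Grow without antibiotics, then replica-plate to confirm loss of the Flp plasmid.
9. Sequence the genome to verify the deletion and an otherwise intact Ri plasmid. Check for loss of root induction alongside the parent, and assess DNA delivery separately with a reporter.

The product carries one FRT scar. Support for this design is still narrow, so a pilot plating should guide the scale of screening.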